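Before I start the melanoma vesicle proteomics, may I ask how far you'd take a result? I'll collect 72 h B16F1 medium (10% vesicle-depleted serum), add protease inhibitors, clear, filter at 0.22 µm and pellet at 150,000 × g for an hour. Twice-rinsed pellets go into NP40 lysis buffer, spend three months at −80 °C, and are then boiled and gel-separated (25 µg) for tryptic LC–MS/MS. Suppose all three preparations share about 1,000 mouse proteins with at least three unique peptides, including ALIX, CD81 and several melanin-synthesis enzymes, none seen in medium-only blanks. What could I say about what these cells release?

You could say that B16F1 cells reproducibly release material enriched in small extracellular vesicles, with about 1,000 identified proteins, including vesicle markers and melanin-synthesis enzymes.

Three unique peptides in all three preparations make those identifications convincing. ALIX and CD81 are what I'd expect in small vesicles, and the pigment enzymes fit because they are membrane proteins trafficked through endosomes. Clearing and filtering should remove cells, large debris and most intact melanosomes.

Could leftover serum proteins be passing as mouse proteins? Some peptides are identical between the species, but your blanks contain the same serum and show none of these proteins, so the cells are the reasonable source. Three months at −80 °C shouldn't matter either, since you need peptide sequences and have already lysed the vesicles.

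I'd call it the proteome of the B16F1 small extracellular vesicle fraction. That wording suits a pellet, which collects vesicles of both endosomal and plasma membrane origin along with some accompanying protein. For that claim, I'd go ahead as planned.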